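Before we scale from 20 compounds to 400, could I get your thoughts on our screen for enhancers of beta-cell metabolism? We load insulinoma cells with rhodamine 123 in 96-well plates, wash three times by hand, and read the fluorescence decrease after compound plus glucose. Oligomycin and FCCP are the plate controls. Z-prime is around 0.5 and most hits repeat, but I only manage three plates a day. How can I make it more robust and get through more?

Check the readout before scaling. Oligomycin can dim the dye inside mitochondria, which quench mode assumes stays constant, so wells can darken reproducibly without hyperpolarizing. Your Z-prime may reflect this, and hits might too. Image oligomycin and your hits at high resolution, measuring mitochondria and mitochondria-free nuclear regions separately. Real hyperpolarization lowers nuclear fluorescence. If only mitochondria dim with your hits, switch to nonquenching TMRM, corrected for plasma membrane potential.

Then, for throughput:

1. Use a gentle plate washer or multichannel aspirator with a fixed height, and test whether two washes suffice. Poly-D-lysine coating helps cells stay attached.
2. Prepare compound plates ahead and transfer all wells together, with matched DMSO, ideally 0.1 to 0.2%.
3. Use your existing traces to choose one or two response times. Read baseline, response and a final FCCP plateau, normalizing each well to its baseline.
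4. Stagger plates by 20 to 30 minutes, keeping loading times and temperature identical.
5. Include low glucose and glucose plus vehicle controls, with high glucose replacing oligomycin for Z-prime. Screen at a submaximal glucose concentration so enhancers have room to show.

At 80 compounds per plate, duplicates take ten plates, only four days even now, so moving to 384 wells is unlikely to pay. First rerun your 20 compounds on two days, aiming for Z-prime consistently above 0.5. If automated washing strips cells, keep washing by hand.

ATP synthase inhibitors and quenchers can look like hits. Check hits against dye without cells, then confirm with nuclear imaging, dose responses, viability, and oxygen consumption or insulin secretion.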